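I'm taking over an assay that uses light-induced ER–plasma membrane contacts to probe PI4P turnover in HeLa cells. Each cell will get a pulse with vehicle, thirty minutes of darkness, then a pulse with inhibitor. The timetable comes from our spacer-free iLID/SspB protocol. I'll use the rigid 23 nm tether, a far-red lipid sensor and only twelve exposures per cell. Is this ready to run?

Bleaching hardly worries me with twelve exposures.

What stops me is a reset time inherited from a shorter bridge. When lots of bridges hold two surfaces together, longer ones probably connect over more territory, and the attachment can outlast a wait that used to suffice.

My inhibitor pulse could then begin with ER still attached from the vehicle pulse. Any lipid change due to that head start would be blamed on the drug.

So it isn't ready. I'd have guessed that spreading the partners out hastened release, but longer rigid spacers actually give quicker, larger contacts that fade more slowly and stall further above baseline.

I'll first run one pulse with this construct, track contact area under non-activating light beyond thirty minutes, and fit the half-time and plateau. A second pulse is allowed only once area is back at baseline. If that doesn't happen within a usable session, vehicle and inhibitor go on separate dishes, each stimulated once.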